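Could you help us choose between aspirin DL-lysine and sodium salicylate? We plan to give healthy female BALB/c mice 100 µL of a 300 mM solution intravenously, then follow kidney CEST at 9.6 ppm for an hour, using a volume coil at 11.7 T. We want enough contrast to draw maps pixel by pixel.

You are choosing between a compound that needs activating and its ready-made product. The product is bound to do at least as well only if both distribute alike. If activation is brief compared with uptake, a difference in delivery can outweigh it.

Esterases deacetylate aspirin within minutes, whereas kidney contrast takes over half an hour or so to build. Choosing salicylate to avoid the wait would therefore gain you no time, and here it costs signal.

Take the aspirin DL-lysine. Although silent until hydrolyzed, it gives a steeper rise and about 15% kidney contrast, against about 5%. The supporting data are sparse, and the proposed reason, looser binding to albumin, is untested. Prepare it fresh in sterile water and confirm tolerability, since your bolus carries roughly 240 mg/kg of aspirin. Build the maps from baseline-subtracted images at 30–40 minutes, when either agent peaks.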